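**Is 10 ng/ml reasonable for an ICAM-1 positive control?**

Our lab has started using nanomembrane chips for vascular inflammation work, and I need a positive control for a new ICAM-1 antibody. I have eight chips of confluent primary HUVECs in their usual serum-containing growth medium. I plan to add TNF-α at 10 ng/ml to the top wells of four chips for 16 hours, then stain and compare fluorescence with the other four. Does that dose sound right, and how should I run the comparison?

**Best answer**

Go ahead with 10 ng/ml, and process the treated and untreated chips together so that their intensities are comparable. That is a standard activating dose for your culture.

Borrowing such a dose causes trouble when stem-cell-derived brain endothelium, specifically EECM-BMEC-like cells grown serum-free on chips, receives TNF-α, IL-1β and IFN-γ together. Those layers can lose cells overnight at just 50 to 100 pg/ml of each, so they need a titration from about 1 pg/ml. You have HUVECs in serum with TNF-α alone, which is the very kind of culture the customary doses come from. You have no reason to add a picogram pilot.

1. Dilute the TNF-α to 10 ng/ml in growth medium. Prepare control medium with the same amount of cytokine diluent.
2. Assign four chips to each group at random, replace the medium in the top wells and incubate for 16 hours.
3. Take your usual look under phase contrast. HUVECs often elongate in response to TNF-α, so that change is expected.
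4. Stain and fix all chips in one session, in the order the antibody supplier recommends. Leave the primary antibody off one chip per group to estimate background, and include a nuclear counterstain.
5. Set the exposure on a treated chip so that no pixels saturate. Keep those settings and image the same positions on every membrane.
6. Subtract background and average the fields within each chip. Divide each chip's value by the mean of the fully stained untreated chips, counting each chip as one replicate.

The treated cells should be clearly brighter. Resting ICAM-1 can be low enough to make the ratio noisy, so report the corrected intensities too. If you see no increase, check the antibody dilution and the activity of your TNF-α aliquot first.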